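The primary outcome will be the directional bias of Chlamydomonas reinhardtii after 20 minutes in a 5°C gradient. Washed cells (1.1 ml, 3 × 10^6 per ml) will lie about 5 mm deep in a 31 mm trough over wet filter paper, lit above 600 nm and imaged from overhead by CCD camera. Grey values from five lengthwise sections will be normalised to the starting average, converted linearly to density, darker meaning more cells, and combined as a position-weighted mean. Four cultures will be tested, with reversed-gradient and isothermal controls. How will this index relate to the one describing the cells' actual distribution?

I need to work out whether darkness tracks cell number over the range this trough will contain. Light passes through the suspension, scatters off the paper and returns, so brightness should fall roughly exponentially with density. A linear conversion will undercount crowded sections, and if the suspension were nearly opaque, large migrations could barely register.

How close to opaque is it? At 3 × 10^6 cells per ml and 5 mm deep, it should be a translucent green layer. Chlorophyll absorbs strongly near 675 nm, but much less across other wavelengths above 600 nm, and the paper returns much of the scattered light. My rough estimate is an effective absorbance of 0.1 to 0.3, including the return trip. At 0.2, sections with half, the same and one and a half times the starting density would lose about 21%, 37% and 50% of the light. Those steps are reasonably even. Serious flattening would require several times the starting density, meaning most cells packed into one section or a tight band against the end wall. Averaging over five sections otherwise keeps the range modest.

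I also wonder about uneven lighting or paper brightness, since normalising to a starting average doesn't remove a spatial pattern. A fixed pattern would appear in the starting images and isothermal control, though, and wouldn't change sign when I reverse the gradient, so it shouldn't pass for migration.

I therefore expect the image index to follow the true distribution's index, with the same sign, the same ordering of conditions and an approximately proportional magnitude. Curvature may compress it modestly, roughly 10 to 30% if the scale is anchored on a cell-free blank and the starting density, and more for extreme accumulation. A dilution series in the trough would fix the absolute scale, but the index should serve as planned for measuring directional bias.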